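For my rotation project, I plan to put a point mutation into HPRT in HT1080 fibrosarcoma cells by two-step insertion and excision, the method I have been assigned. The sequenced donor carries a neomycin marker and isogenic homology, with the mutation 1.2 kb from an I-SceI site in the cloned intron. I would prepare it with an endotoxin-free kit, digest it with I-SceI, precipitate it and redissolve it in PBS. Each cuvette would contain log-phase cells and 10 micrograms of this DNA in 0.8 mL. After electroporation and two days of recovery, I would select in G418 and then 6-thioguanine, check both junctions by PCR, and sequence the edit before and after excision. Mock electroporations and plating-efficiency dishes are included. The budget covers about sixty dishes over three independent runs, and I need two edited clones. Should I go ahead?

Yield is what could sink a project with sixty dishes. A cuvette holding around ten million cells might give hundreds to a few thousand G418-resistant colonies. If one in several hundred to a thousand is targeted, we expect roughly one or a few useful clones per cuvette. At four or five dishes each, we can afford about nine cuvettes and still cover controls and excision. Those rates are guesses, so we should ask whether they hold for a donor prepared and delivered our way. Textbook reasoning favors free ends, and the catch emerges only from limited experimental data on this system. When HT1080 cells are electroporated, a targeted fraction near one in a thousand is realistic for circular donor cleaved inside the cell. Donor digested beforehand risks roughly threefold fewer resistant colonies, with no targeted clones among them. Loss of linear DNA before it reaches the nucleus is one possible explanation, and the evidence does not extend to other lines or protocols.

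I would drop the digest and co-deliver 10 micrograms of circular donor with about 13 micrograms of plasmid encoding nuclear-localized I-SceI in the same 0.8 mL. Before committing the budget, we should run a small pilot and count G418-resistant colonies, correcting for plating efficiency. That count, discounted for rare targeting and incomplete retention of the mutation, will tell us whether the remaining dishes can supply two edited clones.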